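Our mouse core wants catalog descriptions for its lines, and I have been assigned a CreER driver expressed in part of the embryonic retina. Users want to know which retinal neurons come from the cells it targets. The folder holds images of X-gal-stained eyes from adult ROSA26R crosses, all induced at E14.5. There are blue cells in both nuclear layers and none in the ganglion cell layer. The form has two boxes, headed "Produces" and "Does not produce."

The usual way to complete this form is to copy blue layers into one box and unstained layers into the other. The flaw is that real descendants also go unstained when their progenitors escape recombination or they fail to express lacZ.

My strongest suspicion is timing. Ganglion cells are born early, and a pulse acts about 12 to 48 hours after dosing, so ours could have come too late for many. I'll establish when the driver turns on and compare single doses on successive days from E10.5. I'll also have any leftover neomycin cassette removed, as it may lower efficiency. ROSA26R reaches most adult forebrain neurons with the right drivers, so I shouldn't start by blaming it.

Still, not every lab finds it complete. For reasons unknown, it appears to skip some neurons of the Fgf8-CreER and Fgf17-CreER lineages, even late in gestation. Those are qualitative forebrain observations. They give me neither a correction factor nor a verdict on retina, which I'll have to check myself.

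Because users will rely on a stated absence, I'll order parallel crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The former shows progenitors, which the latter cannot. I'll examine both at E18.5, holding tamoxifen and section position constant. If ganglion cells appear with Tau alone, ROSA26R is probably underreporting them.

For mature types, I'll keep Tau mice until about six weeks and co-stain, using RBPMS for ganglion cells. Double-positives over all reporter-positives gives the labeled lineage's makeup, while double-positives over all marker-positives gives its coverage of that type. Even scattered label might cover most of a rare type, and the best coverage roughly bounds recombination efficiency from below. I'll follow up odd label with tamoxifen-free animals and a Cre in situ.

I'll also ask to rename the second box "Not detected with this driver, induction and reporter."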